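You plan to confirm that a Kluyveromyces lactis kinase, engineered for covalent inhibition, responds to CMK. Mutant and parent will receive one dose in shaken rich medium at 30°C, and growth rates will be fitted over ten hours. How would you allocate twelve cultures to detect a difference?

Model answer: Replication cannot help if the measurement outlasts the effect, because recovery dilutes an early difference in every replicate. Likewise, silenced yeast chromatin strongly excludes an induced polymerase at first, but looks leaky after prolonged exposure, possibly through brief openings.

Here, ten-hour rates could falsely indicate resistance. In Saccharomyces, inhibition in liquid can wane within one cell cycle, probably through kinase replacement and drug loss. Findings vary among labs, and K. lactis needs its own check.

I would grow six independent cultures per strain and spot dilutions on 10 µM CMK agar and DMSO controls, since plates can hold inhibition for days in Saccharomyces. I would also dose a liquid portion and blot substrate phosphorylation at zero, 15 and 90 minutes. If it rebounds, liquid work should try redosing every 20–30 minutes.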